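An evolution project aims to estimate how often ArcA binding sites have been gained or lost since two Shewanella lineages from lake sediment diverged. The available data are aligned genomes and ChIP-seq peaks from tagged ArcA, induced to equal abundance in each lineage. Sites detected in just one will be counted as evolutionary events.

An event count assumes that an absent peak means an absent site. Yet detection requires both suitable DNA and enough regulator in the form that binds it. The phosphorylated pool equals abundance times phosphorylated fraction, so a fivefold difference in that fraction, which is possible between strains, survives abundance matching. Low phosphorylation may erase some peaks and favor others. Therefore, apparent events include real changes plus sites hidden in either lineage.

To reduce the second term, repeat ChIP-seq in both lineages at low and roughly fourfold higher induction. For every condition, obtain the fraction from Phos-tag gels of chilled, unboiled lysate as shifted signal over total signal. Remove from the event count any site passing common thresholds in both lineages at either dose.

Next, plot enrichment locus by locus, distinguishing promoters from non-promoters, and interpret shifts using those fractions. Peak totals cannot substitute for this. Remaining absences are only candidates, since induction may not uncover everything.

This behavior has not held uniformly across laboratories. Before estimating turnover, test it in a kinase-deficient version of the more phosphorylated lineage.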